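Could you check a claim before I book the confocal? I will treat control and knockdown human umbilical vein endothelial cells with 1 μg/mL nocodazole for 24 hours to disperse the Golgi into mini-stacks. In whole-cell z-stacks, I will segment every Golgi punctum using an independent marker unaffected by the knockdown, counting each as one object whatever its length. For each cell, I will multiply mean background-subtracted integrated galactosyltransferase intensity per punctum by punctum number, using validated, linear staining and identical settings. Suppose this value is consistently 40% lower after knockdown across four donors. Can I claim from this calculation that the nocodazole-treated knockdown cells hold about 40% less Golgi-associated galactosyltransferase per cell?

The calculation has to account for galactosyltransferase as the ribbon disperses, the cell is imaged and the signal is divided among objects. During 24 hours of nocodazole, the enzyme cycles through the endoplasmic reticulum and collects in mini-stacks. Some may remain in the reticulum, be degraded or be secreted, and knockdown could alter any of those routes. None undermines the claim, because enzyme that has left the Golgi is properly excluded from a Golgi-associated amount. Nocodazole may also have effects of its own, but both groups receive it and the claim is expressly about treated cells.

At acquisition, whole-cell stacks avoid losing puncta above or below a single plane. Linear staining, identical settings and background subtraction make the intensities comparable. The most serious potential loss would come at segmentation, if puncta depleted of enzyme fell below threshold and vanished from the count. Here the masks come from an independent marker unaffected by knockdown, so those puncta are still measured.

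Counting every punctum as one object regardless of length looks more suspect, since knockdown might produce fewer, longer elements or many smaller ones. However, mean integrated intensity is the summed intensity divided by the number of objects, and multiplying by that same number within each cell simply returns the sum. Two mini-stacks merged into one object halve their count and double their mean, leaving the product unchanged. Length would matter if mean pixel brightness were used, but integrated intensity already includes it.

Finally, a difference in cell size could help explain a lower amount without making the per-cell statement false. Consistency across four donors supplies appropriate biological replication.

Yes, the claim is sound, and I am confident in the calculation, which gives total Golgi-associated signal per cell. Given that result, you can state that nocodazole-treated knockdown cells hold about 40% less Golgi-associated galactosyltransferase per cell than nocodazole-treated controls. Book the confocal and proceed as planned.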